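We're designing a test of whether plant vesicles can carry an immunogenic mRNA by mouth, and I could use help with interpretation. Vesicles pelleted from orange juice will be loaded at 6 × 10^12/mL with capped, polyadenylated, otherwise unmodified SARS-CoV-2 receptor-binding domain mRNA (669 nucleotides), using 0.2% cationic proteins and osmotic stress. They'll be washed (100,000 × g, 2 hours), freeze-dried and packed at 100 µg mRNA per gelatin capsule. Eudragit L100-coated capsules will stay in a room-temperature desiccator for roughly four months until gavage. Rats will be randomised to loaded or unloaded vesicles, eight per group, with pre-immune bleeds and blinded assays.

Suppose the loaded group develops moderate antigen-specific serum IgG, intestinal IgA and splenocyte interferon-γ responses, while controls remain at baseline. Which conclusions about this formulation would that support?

The natural reading is that the loaded capsules are immunogenic by mouth. Serum IgG indicates a systemic antibody response, intestinal IgA a mucosal one, and antigen-specific interferon-γ a cellular one. Because the capsules supply the antigen only as mRNA, these responses also imply that some of it reached cells and was translated.

The step that might give pause is freeze-drying followed by four months at room temperature, which could damage vesicles and leave less than 100 µg of intact mRNA. Dry storage greatly slows RNA hydrolysis, but the deciding point is the direction of any loss. Degradation would weaken the response, and RNA fragments or ruptured vesicles cannot create immunity specific to the receptor-binding domain. Storage would therefore complicate a negative result, or a claim about potency per microgram of intact mRNA. In the outcome you describe, the responses themselves show that enough survived. The unloaded group and pre-immune bleeds account for the carrier and pre-existing reactivity, while randomisation and blinding guard against allocation and reading bias.

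So the straightforward interpretation holds. You could conclude that this enteric-coated, freeze-dried orange vesicle formulation delivers translatable mRNA orally in rats, induces moderate systemic, mucosal and cellular responses to the encoded antigen, and retains enough activity to do so after about four months of desiccated storage at room temperature.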